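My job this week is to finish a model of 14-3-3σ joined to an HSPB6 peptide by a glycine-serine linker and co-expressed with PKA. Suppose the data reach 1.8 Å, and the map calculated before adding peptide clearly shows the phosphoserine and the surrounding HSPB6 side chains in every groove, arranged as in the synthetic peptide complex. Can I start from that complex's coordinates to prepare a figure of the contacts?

I'll use the known complex and refine as usual. The time to question that starting model is when groove density leaves the residues unidentified, since a fusion's linker can bind backwards with a serine at the phosphate pocket. Here the peptide-free map already resolves the HSPB6 side chains around the phosphoserine, which settles both identity and direction. The linker and PKA co-expression give me no reason to overrule that. I'll fit the peptide forwards, keep the construct as it is, and draw the contacts from the refined model.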